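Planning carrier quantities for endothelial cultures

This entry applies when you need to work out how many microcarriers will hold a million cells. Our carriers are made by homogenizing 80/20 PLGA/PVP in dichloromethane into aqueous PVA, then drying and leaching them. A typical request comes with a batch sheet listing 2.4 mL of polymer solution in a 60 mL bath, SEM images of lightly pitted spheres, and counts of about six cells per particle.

Counts of cells per particle reflect the carrier's pores, which depend sharply on the oil-to-water ratio during emulsification. Dividing straight away could commit you to two or three times as many carriers as large-pored particles would require.

1. Divide oil volume by bath volume. Here it is 4%, beyond the 2–2.5% window where this blend forms micron-scale pores. From 3%, pores are small or missing.
2. Remake the carriers with 1.2 mL per 60 mL. Do not aim below dichloromethane saturation (roughly 1–1.5%), because pores stay submicron at 1%.
3. Prepare 0.9, 1.5 and 1.8 mL batches alongside it. The window is thinly documented and may move with polymer grade or mixing.
4. Examine several particles per batch by SEM and run FTIR, to verify pore size and PVP removal.
5. If you need pores of ten microns or more, stay at 2% and shift toward 40/60 PLGA/PVP, since more porogen enlarges them.
6. Seed and count again, because the old count no longer applies. Carriers needed = 1,000,000 ÷ mean cells per particle.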